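A neuron with a locking score near zero seems to be ignoring rhythmic brain stimulation. It may actually be firing faithfully at two opposite points in every cycle, which cancel when the score averages their timing.

An unchanged bacterial growth rate can mislead too. An additive may raise the maximal rate while lowering apparent nutrient affinity, so that the rate measured from heat output hardly moves. Both summaries merge components that behave differently.

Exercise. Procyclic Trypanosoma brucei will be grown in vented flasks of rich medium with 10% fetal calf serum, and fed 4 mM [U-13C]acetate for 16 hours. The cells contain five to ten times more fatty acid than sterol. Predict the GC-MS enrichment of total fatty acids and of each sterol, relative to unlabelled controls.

Solution. Enrichment merges new molecules with all the others, and such merging can flatten a real response. Here the concealing component is probably unlabelled lipid, including that taken from serum. It dilutes instead of opposing, so there are no opposite signals to untangle by recalculation.

Expect clear enrichment in endogenous sterols, none in imported cholesterol, and total fatty acids indistinguishable from the natural 1.5%. It would be wrong to conclude that only sterols are being made.

If you predicted that the bigger pool would label best, you assumed that it draws more precursor. In fact each class takes roughly 10 nmol of acetate per hour per 10^8 cells, and the fatty acids' bulk probably hides their share. Report their enrichment as below detection. To reveal the synthesis, repeat the incubation with 10 µCi of [1-14C]acetate in 5 ml, still at 4 mM acetate. Transesterify, resolve methyl esters and sterols on a thin-layer plate, and count both bands.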